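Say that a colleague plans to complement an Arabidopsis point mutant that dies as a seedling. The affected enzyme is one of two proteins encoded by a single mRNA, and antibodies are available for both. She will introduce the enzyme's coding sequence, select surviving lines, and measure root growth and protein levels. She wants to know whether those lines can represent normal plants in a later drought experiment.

The usual approach accepts survival as proof of complete rescue, but survival shows only that the lethal deficiency has been relieved. A mutation in a bicistronic transcript can also deplete the other protein, even one with an unrelated function. Whether this plant locus does so is unknown, and the test follows from accounting for each product.

1. Call the enzyme A and its partner B. Set the amount of functional protein in matched controls to 1 for each, and write the mutant's amounts as a and b. Assigning the mutation to gene A does not establish that b equals 1.

2. A transgene contributes an amount t of A and encodes no B. In the simplest accounting, the rescued plant has a + t of the enzyme and b of the partner.

3. The plant survives if both amounts exceed the minimum needed for life. That minimum can be lower than the amount needed for health, so survival cannot distinguish a normal b from a reduced one.

4. B therefore needs its own measurement. Blot the same tissue from rescued and control plants in independent experiments. With L as the loading control signal, calculate R = (B/L in rescued plants) / (B/L in controls).

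5. Score traits associated with B alongside the blot. Include stunted and malformed plants, since selecting only vigorous survivors would conceal the deficit being sought.

6. If R is consistently below 1, or related defects remain, first try a construct carrying both coding sequences intact. The aim is to add functional B, so do not inactivate it. Adopt the construct if it corrects the deficit, and otherwise examine genetic background, insertion site and expression.

If R is near 1 and the traits match controls, she should take the single-gene lines into the drought experiment.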